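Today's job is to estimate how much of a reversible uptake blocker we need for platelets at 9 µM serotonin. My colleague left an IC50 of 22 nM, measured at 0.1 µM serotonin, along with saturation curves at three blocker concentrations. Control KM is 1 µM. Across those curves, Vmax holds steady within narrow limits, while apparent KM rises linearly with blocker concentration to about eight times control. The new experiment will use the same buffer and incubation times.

Is there any reason to distrust the standard conversion? There would be if Vmax had dropped while KM seemed to stay put. That pattern can conceal a preference for the inward-facing transporter, which becomes abundant during transport, so the blocker gets stronger as serotonin rises. I would then want IC50 values at both ends of the substrate range before predicting anything.

Here, though, Vmax is preserved and KM climbs eightfold, in step with the dose. Serotonin fully overcomes the block, which it could not do if it were supplying the blocker's favorite state. This is ordinary competitive behavior, and I can go ahead with Cheng–Prusoff.

First I get Ki = IC50/(1 + [S]/KM) = 22/1.1 = 20 nM. At 9 µM serotonin, the predicted IC50 is then 20 × (1 + 9/1) = 200 nM.

I will recommend 200 nM for half inhibition, or about 1.8 µM for 90%, with the usual vehicle controls and uptake kept linear. No further mechanism work is needed for this estimate.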